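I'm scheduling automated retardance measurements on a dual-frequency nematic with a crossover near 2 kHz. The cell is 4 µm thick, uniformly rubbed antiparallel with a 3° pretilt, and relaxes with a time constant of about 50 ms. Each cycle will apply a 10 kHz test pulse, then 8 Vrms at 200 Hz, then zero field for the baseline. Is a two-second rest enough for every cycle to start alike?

Using a low-frequency pulse to wipe a cell's history can be risky when there are competing resting textures with a barrier between them. In surface-patterned cells, a metastable disclination grid can partly return after such a pulse, so successive cycles start differently.

Your uniform rubbing, however, gives the ordinary single-domain cell. It doesn't support that grid, and the pretilt selects one direction of tilt. These are the textbook conditions for reversible switching, in which elasticity restores the same planar alignment whenever the field is removed.

Two seconds is about forty time constants, which is ample. Keep the plain 200 Hz step, with no sweep, and schedule the cycles back to back with that rest before each baseline.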